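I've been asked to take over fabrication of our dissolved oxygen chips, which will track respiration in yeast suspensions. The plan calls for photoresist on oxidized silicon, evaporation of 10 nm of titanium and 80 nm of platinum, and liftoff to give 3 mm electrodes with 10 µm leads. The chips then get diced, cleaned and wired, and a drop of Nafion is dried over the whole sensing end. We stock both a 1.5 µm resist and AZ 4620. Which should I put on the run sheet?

The Nafion goes on last, after all the resist has been removed. That order settles the question, because the only material I'm lifting off is 90 nm of evaporated metal.

I would think differently if I were spinning Nafion into resist openings and stripping the resist to leave separate pads. For that job, about 15–20 µm of AZ 4620 helps despite the thinness of the film, going by practical experience that hasn't been carefully tested. Here the dispersion never meets a resist wall, and the drop itself sets the coated area. Thick resist would do nothing for the coating and would make the 10 µm leads harder to define.

So the steps are the ordinary ones. First, I'll clean and dry the wafer, spin on the 1.5 µm resist and bake it according to our normal metal liftoff recipe. Second, I'll expose the electrode mask, develop, and check under the microscope that the openings are clear, especially along the leads. Third, I'll evaporate the 10 nm of titanium and 80 nm of platinum without breaking vacuum. The resist stands more than fifteen times as tall as that stack, which is plenty.

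Fourth, I'll soak the wafer in remover until the unwanted metal floats free, then rinse and dry it. Fifth, I'll look for ragged edges and residue, and probe for continuity along each lead and isolation between neighbors. Sixth, I'll dice, clean and wire the chips. Seventh, I'll drop the Nafion on the sensing end, keeping it off the connections, let it dry and check that it covers the electrodes. Last, I'll calibrate in air-saturated and oxygen-free solutions before trying any yeast.

Nothing in this sequence calls for a comparison of resist thicknesses. The standard 1.5 µm resist goes on the run sheet.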